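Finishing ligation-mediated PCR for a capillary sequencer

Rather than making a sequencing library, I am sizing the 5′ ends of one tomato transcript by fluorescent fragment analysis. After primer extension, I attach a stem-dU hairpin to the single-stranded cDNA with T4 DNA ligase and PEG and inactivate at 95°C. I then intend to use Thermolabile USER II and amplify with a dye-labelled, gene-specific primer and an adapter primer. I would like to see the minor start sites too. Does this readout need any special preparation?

**Accepted answer:** Your readout still depends on opened hairpins, so put a silica cleanup between ligation and digestion. USER II cuts unligated adapter readily in ligation buffer, but manages only around a tenth of the product in a heated ligation. Minor ends could vanish before amplification begins.

Choose a column suitable for short single strands. To its 16 µL water eluate, add 2 µL of 10× CutSmart and 2 units of USER II in 2 µL. Digest at 37°C for 15 minutes, then clean up again. Most product should open, which easily outweighs the modest column loss.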